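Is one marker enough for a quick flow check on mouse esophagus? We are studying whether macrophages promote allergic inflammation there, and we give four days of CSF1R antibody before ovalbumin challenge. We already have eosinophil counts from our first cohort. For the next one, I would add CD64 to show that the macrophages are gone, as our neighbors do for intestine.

Best answer: No, because both the marker's meaning and the antibody's effect vary between organs. In acutely Candida-infected tongue, short blockade removes CD64-high Langerin⁺ dendritic cells, while Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells mostly persist. A falling CD64⁺ count could therefore implicate the wrong cell. That evidence is narrow and cannot predict your tissue, so measure it. Use a digest that releases intraepithelial cells, split CD11c⁺MHCII⁺ leukocytes by Langerin and CD11b, and separate Ly6C⁺CCR2⁺ recruits. Compare bead-based counts with challenged isotype controls, and check Zbtb46, a dendritic cell factor, before naming whatever disappears.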